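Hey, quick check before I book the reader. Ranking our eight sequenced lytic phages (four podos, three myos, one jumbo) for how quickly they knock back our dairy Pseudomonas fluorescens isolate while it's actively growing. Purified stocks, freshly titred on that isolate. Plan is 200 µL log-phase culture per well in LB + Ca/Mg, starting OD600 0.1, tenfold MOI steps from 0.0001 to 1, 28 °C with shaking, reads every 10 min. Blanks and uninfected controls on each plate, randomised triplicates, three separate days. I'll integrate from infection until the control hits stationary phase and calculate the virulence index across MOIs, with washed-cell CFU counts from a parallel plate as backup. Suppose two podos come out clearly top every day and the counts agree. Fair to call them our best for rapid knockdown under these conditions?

The first thing to weigh is whether optical density could misrepresent killing. Jumbo phages can leave infected cells swollen and still scattering light, and Pseudomonas fluorescens can form clumps or wall films. Either could distort the curves, but your parallel counts measure survival independently of turbidity. Washing also limits killing by free phage on the agar. Cells that are already infected will still fail to form colonies, but it is reasonable to count those as knocked back.

Next is whether the index really reflects speed. It combines the onset, depth and duration of suppression, so a long run could favour a slow phage that prevents resistant regrowth. Ending the integration when the control reaches stationary phase limits that effect and matches your interest in growing cells. Starting at OD600 0.1 leaves only a few doublings, so slower phages may show little at the lowest MOIs. That is a fair penalty here, because rapid adsorption and amplification are part of what you want to rank.

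Unequal dosing could also create false winners, but fresh titres on this same isolate put the stocks on a comparable footing. Jumbo phages can be undercounted because they plaque poorly in ordinary top agar, although that would mean adding more jumbo than intended, which would hardly explain the podos beating it. Purification makes killing by lysate contaminants unlikely, while the added cations and 28 °C incubation suit adsorption and this host. Performance could differ in cold milk or biofilms, but your claim does not extend to those settings.

None of these risks undermines the comparison, so book the reader and go ahead as planned. If the same two podos are clearly ahead on all three days and the counts agree, it is fair to call them the best of your eight for rapid knockdown of this actively growing isolate under these conditions. I am confident in that reading, and the risk of an artefact producing it seems low.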